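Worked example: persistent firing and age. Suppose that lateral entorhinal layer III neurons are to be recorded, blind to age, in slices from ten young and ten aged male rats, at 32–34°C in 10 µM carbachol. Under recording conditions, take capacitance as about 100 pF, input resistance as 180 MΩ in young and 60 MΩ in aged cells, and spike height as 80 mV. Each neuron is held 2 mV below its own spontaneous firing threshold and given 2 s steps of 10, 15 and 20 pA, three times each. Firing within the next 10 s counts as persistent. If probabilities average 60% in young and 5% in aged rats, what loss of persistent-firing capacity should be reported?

If this comparison misled you despite blinding and matched holding margins, the likely culprit would be whether the steps made the cells fire at all. Persistent firing in carbachol normally needs a triggering spike train, whose calcium entry recruits the sustaining cation current.

At 180 MΩ, steps of 10, 15 and 20 pA depolarise young cells by about 1.8, 2.7 and 3.6 mV, so two of the three cross the 2 mV gap. At 60 MΩ, aged cells move only 0.6, 0.9 and 1.2 mV, so none does. The membrane time constants are about 18 and 6 ms, so a 2 s step gives no further passive charging. Noise or subthreshold inward currents might occasionally close the gap, but even the largest step falls 40% short. Triggering alone therefore predicts roughly 67% versus 0%, very close to your 60% versus 5%.

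You should not report a loss of persistent-firing capacity from these data. The 55-point difference most likely reflects failure to trigger the aged cells, whose capacity remains essentially untested. Report their lower input resistance and check for spikes during each step. Then repeat with a matched number and frequency of spikes, using brief, clearly suprathreshold pulses, and compare persistence after those trains.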